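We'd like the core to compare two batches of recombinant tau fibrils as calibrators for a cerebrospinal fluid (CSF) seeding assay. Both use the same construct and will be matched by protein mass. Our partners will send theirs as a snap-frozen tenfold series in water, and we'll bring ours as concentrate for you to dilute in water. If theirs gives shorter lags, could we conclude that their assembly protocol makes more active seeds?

Your batches will differ in their treatment after dilution as well as in their assembly. Matching mass doesn't match the number of sites from which growth can start, and physical stress on the way to the plate may change that number.

Recombinant alpha-synuclein fibrils diluted in water can seed markedly sooner after one liquid-nitrogen freeze and thaw, and sooner again after five, with the largest shift at low concentrations. Fragmentation is the suggested explanation. In CSF they show no obvious shift. For tau this is only a suspicion, but if it holds, your partners' batch would get a head start and you might change protocols for nothing. Their frozen series would also make unknowns read low.

Please ask for concentrate, with the same freezing history as yours, so that we can dilute both on the day. We would also put a full series through zero, one and five cycles, in water and in seed-negative CSF, and run these together with unseeded controls on three separate occasions. If tau is unaffected, the curves within each diluent should coincide.

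Please send negative CSF from several donors too. With alpha-synuclein it can either speed or slow the reaction, depending on the laboratory, so we'll spike each equally and treat cross-donor quantities as approximate.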